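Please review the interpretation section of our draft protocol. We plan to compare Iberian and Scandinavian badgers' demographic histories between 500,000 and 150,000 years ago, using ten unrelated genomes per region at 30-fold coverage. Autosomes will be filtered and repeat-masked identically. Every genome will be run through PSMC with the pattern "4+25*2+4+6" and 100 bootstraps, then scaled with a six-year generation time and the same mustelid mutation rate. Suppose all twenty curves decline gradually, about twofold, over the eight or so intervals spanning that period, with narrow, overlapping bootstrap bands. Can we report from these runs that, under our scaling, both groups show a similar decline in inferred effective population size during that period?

The first place signal could be lost is in turning reads into heterozygous calls. Missed heterozygotes distort PSMC curves, but 30-fold coverage is ample for diploid calling. Collapsed repeats can add false heterozygotes, which repeat masking limits, and identical autosomal filtering gives little reason to expect a processing difference between regions.

The calls are then converted into coalescence rates across time intervals. At six years per generation, the window runs from about 83,000 to 25,000 generations ago. For effective sizes of the order of tens of thousands, a single genome holds abundant coalescences of that age. The chosen pattern can produce spurious peaks around its pooled youngest intervals, and resolution also fades at the oldest end. Neither problem readily explains a gradual decline over about eight intervals in all twenty genomes. The narrow bootstrap bands likewise make sampling noise an implausible source of a twofold change.

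Scaling next turns the output into years and individuals. A different mutation rate would rescale both axes, and a different generation time would shift the dates. Both groups would move together, however, with the proportional decline preserved, and the proposed sentence explicitly makes its dates conditional on the scaling.

Finally, the curves become a statement about badgers. Changes in population structure or gene flow can alter coalescence rates without any change in animal numbers, but the phrase "inferred effective population size" allows for that. Iberian and Scandinavian badgers may also have shared an ancestral population throughout much of this window, so the curves could be recording the same history. That would undermine a claim of two independent responses to climate, but the sentence claims neither independence nor a cause. Its description of similarity rests on matching shape, magnitude and timing across individuals, as well as on overlapping bands.

Given the supposed results, there is little risk that this wording overstates the evidence. The analysis can proceed as planned, and the similar decline can be reported as written.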